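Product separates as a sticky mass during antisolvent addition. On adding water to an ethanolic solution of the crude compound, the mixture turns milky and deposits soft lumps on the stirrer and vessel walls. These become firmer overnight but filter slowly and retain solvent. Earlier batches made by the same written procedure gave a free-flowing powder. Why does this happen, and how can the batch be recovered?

This is oiling out: the compound separates as a liquid, then hardens around trapped solvent. The likeliest cause is water being added faster than crystals can form, followed by less pure crude or a different temperature or concentration. Compare batch records, HPLC purity and residual reaction solvent.

To recover it, redissolve the lumps in minimal warm ethanol, add water until faintly cloudy, and just clear with ethanol. Cool slightly, seed with 1 to 2% of a good batch, and stir for an hour. Once crystals are growing, add the remaining water over two to three hours, pausing if it turns milky, then cool slowly. Keep the liquors until assayed.

If it oils again, remove impurities with charcoal or a silica plug, or try ethyl acetate and heptane on a small portion.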